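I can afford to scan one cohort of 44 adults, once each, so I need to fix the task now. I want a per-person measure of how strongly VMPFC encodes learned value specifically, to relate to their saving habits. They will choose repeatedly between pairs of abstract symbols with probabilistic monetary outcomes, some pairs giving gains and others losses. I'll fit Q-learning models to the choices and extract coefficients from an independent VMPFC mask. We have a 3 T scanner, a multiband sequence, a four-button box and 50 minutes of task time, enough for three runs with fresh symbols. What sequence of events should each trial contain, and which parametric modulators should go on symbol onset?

Start with what happens as someone learns a gain pair. The chosen symbol's value rises, but the person also becomes surer and answers faster. BOLD in VMPFC can follow any of these changes, so a coefficient labelled value could partly measure confidence. Since confidence might itself relate to saving, that could produce a convincing correlation with the wrong meaning.

Your loss pairs help. A well-learned loss pair brings high confidence but negative value, whereas a well-learned gain pair makes both high. To use that separation, though, you need confidence measured on each trial. The difference between Q-values is an imperfect substitute, because people often feel surer about gains at equal accuracy, and you cannot collect the missing ratings afterwards.

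Other worries are more manageable. Outcomes also drive VMPFC, but a variable delay and separate regressors should distinguish them from the symbols. Swapping sides randomly keeps button presses unrelated to value. Your independent mask avoids circular selection, and fresh symbols stop value from simply tracking time in the scanner.

Ratings do cost time, and might encourage self-monitoring. Still, twelve-second trials allow eighty per run, or 240 in 48 minutes, and four buttons give a quick four-point scale. That seems a fair price for specificity.

I would show the symbols for 2.5 seconds while the person chooses, then a jittered gap averaging 1.5 seconds, a 2.5-second confidence rating, another gap averaging two seconds, a one-second outcome, and jittered fixation averaging 2.5 seconds. On symbol onset, enter signed chosen Q-value, rated confidence and response time, with serial orthogonalisation off and gains and losses pooled. Model the rating and outcome separately, and take the Q-value coefficient, scaled identically for everyone, as your measure. Before scanning, pilot the task behaviourally to check that value and confidence separate enough to estimate both. I am fairly confident that this makes the coefficient interpretable, but much less sure that 44 people will reveal a link to saving, which would have to be quite strong.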